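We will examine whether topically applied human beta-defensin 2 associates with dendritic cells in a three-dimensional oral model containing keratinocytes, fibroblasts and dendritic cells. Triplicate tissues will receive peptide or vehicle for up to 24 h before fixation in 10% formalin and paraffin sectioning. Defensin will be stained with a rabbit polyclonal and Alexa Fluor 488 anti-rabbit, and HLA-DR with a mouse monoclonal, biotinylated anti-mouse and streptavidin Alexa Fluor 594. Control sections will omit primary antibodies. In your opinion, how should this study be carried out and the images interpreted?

Green signal need not be applied peptide. Formalin increases autofluorescence, the polyclonal could cross-react, and keratinocytes can make beta-defensin 2 themselves. To mislead, these sources would have to be substantially brighter in treated tissue. Sections without primaries reveal autofluorescence, while fully stained vehicle tissues reveal baseline defensin and cross-reactivity. Induced defensin remains possible, but is an unlikely explanation for an early signal spreading from the surface. Bleed-through from Alexa Fluor 594 into the green channel should be negligible with sequential acquisition.

Streptavidin also binds endogenous biotin, which heat retrieval can unmask, potentially making keratinocytes look HLA-DR positive. This would appear in the controls without primaries, provided they undergo identical retrieval, and an avidin-biotin block should remove it.

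Rinsing and paraffin processing can extract free peptide, while formalin crosslinks it to nearby proteins. Lysine-containing defensin bound to cells should be retained reasonably well, so this mainly limits conclusions about the soluble pool.

The study can therefore proceed as designed. Tissues should be sampled early and at 24 hours, rinsed, and fixed and retrieved identically. Confocal images should be collected with fixed settings, including single-stained sections and a nuclear counterstain. Dendritic cells should be outlined from HLA-DR and morphology alone, then their green intensity compared with adjacent tissue and vehicle-treated dendritic cells at matching depths. A treatment-dependent excess supports association of the applied defensin with these cells. Overlap alone does not establish receptor binding or uptake, and labelled peptide would be needed only to prove the origin of the signal, particularly at late times.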